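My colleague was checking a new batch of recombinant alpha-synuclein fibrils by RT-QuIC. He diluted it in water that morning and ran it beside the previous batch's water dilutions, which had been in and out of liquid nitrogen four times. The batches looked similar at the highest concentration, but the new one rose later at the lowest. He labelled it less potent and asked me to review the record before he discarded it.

Dilute both batches fresh from concentrated aliquots with matching freezing histories, and rerun them on one plate before discarding anything. Fibrils frozen and thawed in water can become faster seeds, particularly at low concentrations and after repeated cycles. His reference may therefore have gained activity, producing exactly this pattern.

Include replicates and unseeded wells, plot lag against log concentration, and compare both slope and position, since subtracting a constant cannot remove this distortion. The effect may vary between preparations, so include the old dilutions to measure it. Judge potency from the fresh series alone.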